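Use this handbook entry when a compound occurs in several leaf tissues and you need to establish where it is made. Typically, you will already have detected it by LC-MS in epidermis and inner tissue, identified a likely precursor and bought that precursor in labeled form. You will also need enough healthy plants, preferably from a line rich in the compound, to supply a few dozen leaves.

1. **Feed whole detached leaves through the petiole, including unlabeled controls.** Incubating tissues separately seems to eliminate transport, but can make a producer look inactive. Expect isolated lupin epidermis to lose nearly all its alkaloids within hours. Evidence beyond lupin is limited, so test any isolated tissue by comparing its unlabeled content before and after incubation.
2. **Sample at least three leaves each at 0, 6, 10, 18 and 24 hours.** Early harvests catch the product before it spreads. Downstream products may need longer.
3. **Peel only at harvest and freeze both fractions immediately.** This leaves little time for loss. If peeling fails, use imaging or laser microdissection.
4. **Normalize signals to mass and an internal standard.** Fractions differ in size and recovery.
5. **Compare labeled product and 100 × labeled / (labeled + unlabeled).** Sources tend to lead in both, whereas percentages alone depend on existing pools.
6. **Measure labeled precursor.** A tissue may lead merely because it is better supplied.
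7. **Confirm by pathway gene expression or mass spectrometry imaging.** Feeding alone cannot exclude rapid import.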